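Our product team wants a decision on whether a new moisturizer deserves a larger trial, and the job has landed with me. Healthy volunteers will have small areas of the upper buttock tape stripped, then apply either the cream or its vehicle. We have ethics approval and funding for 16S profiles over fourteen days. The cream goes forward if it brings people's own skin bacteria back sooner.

The decision rests on a recovery score, and that score rests on what I count as someone's own bacteria. Healing skin tends to resemble the old surface after a day but the deeper stratum corneum after two weeks. With only a surface reference, I could mistake normal healing for failure.

Could the new wound supply the deeper reference? Probably not, because about 15 strips leave bacterial DNA undetectable at this site. I would be ranking two creams by how closely the skin resembles our reagent contaminants. I need a shallower reference, at around 10 strips.

Those counts have thin support, and labs disagree, so my first task is a qPCR check of 16S load at 0, 5, 10 and 15 strips with our own tape and pressure. I'll take the deepest level that consistently beats the blanks.

Assuming that is 10, each volunteer gets three baseline patches of roughly 2 cm² on one buttock before any cream is applied. One stays intact, one gets 5 strips and one gets 10. I'll swab each just once, straight away, with about 50 firm strokes of a moist swab, so that sampling one depth cannot disturb another.

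The opposite buttock gets four patches, each stripped 15 times without prior swabbing and then treated with the assigned product. Days 1, 3, 7 and 14 each use up one patch. Untreated, intact patches will show me ordinary drift.

Yields will be low, so air-exposed swabs go through the same processing, and every baseline must exceed them. If we pre-amplify, I'll verify that composition is preserved.

Finally, I'll calculate weighted UniFrac from each follow-up to the same volunteer's surface and deep baselines, since people differ more than depths do. The team will get the comparison of cream and vehicle on both trajectories, with a note that surface recovery may outlast our schedule.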